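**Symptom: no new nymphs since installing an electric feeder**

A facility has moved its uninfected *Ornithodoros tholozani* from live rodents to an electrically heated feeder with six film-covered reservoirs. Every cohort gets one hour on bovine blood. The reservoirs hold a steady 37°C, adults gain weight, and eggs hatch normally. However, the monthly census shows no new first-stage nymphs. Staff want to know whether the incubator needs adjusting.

The telling detail is that every cohort, including the larvae, must now feed through film. These larvae appear too small to attach, and without a meal they cannot become nymphs. Precise heating leaves that barrier in place.

**Remedy:** Take the larvae off the instrument and immerse them in blood.

1. Select larvae that hatched 14–32 days earlier.
2. Dispense 100 µL of heparinized bovine blood into a 1.5 mL conical tube. It must be PCR-negative for *Borrelia* and no older than seven days.
3. Add five larvae to the liquid itself, and incubate overnight in a water bath at 35°C. Expect most to survive.
4. Pipette away the blood, rinse three times with phosphate-buffered saline, and dry on tissue.
5. Separate engorged larvae into individual ventilated tubes, kept dark at 25°C and 80% relative humidity. Repeat the meal for unfed ones the following week.

**Verification:** Immersion time has not been optimized, so log it for a few tubes and confirm moulting before treating whole cohorts. Nymphs and adults stay on membranes.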